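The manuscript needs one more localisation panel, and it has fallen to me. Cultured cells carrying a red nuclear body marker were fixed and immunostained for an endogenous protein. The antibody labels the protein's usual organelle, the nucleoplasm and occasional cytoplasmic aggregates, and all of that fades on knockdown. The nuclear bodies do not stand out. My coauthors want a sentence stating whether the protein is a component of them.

What catches my eye is that every proof of this antibody comes from outside the bodies. Knockdown shows that the visible signal is specific, but cannot reveal protein that the stain misses. Even an antibody that labels aggregates can fail in nuclear puncta, perhaps through poor penetration or hidden epitopes. Staining the marker's tag would address only the first possibility.

The deciding experiment is therefore to use our antibody on bodies where fluorescence already tells me the target is present. I start by making a GFP-tagged target with its epitopes preserved, cutting away any signal, such as a mitochondrial presequence, that would route it away from the nucleus. I plate cells with the fusion only and with fusion plus marker, together with the experimental cells and routine controls. They all go through the same fixation, detergent, primary antibody and far-red secondary.

At the microscope I find the bodies by GFP, taking in dim cells as well as bright ones. Diffuse or cytoplasmic fusion must stain in those same cells, or the antibody may simply not recognise my construct. Endogenous staining needs an exposure of its own. After background subtraction, I divide each body's intensity by that of the surrounding nucleoplasm, once for GFP and once for the antibody.

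Matching enrichment in the marked bodies lets us write "no detectable enrichment" for the native protein. Enrichment in GFP alone means we cannot see inside, and recruitment is undetermined. A fusion that never enters leaves the antibody untested there. For a blind stain, I can vary fixation, permeabilisation or antibody and rerun the control, or tag the gene itself.

Those remedies are unproven, and the warning rests on narrow, qualitative evidence, so my own control has to decide. Wherever the overexpressed fusion goes, I will claim neither endogenous recruitment nor binding from it.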